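Does a label cancel out if every sample carries it? In fission yeast, tagging the wall-building enzyme Bgs1 partly repairs division in cells missing the anchor Pxl1. Normal cells have nothing to repair, so the gap between the strains narrows.

In mouse brain slices, the clock protein CRY1 lengthens the daily rhythm less when its partner PER2 carries luciferase, possibly because their interaction changes, although the mouse lines may differ otherwise. In each comparison, a shared label sits within the process being perturbed.

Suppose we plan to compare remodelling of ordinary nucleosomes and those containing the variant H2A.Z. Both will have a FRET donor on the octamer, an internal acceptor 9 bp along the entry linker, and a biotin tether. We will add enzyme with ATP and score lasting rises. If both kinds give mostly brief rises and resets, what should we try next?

Our shared label is within the process as well, because it has to pass into the wrapped core. The histone variant is our perturbation, like the missing anchor or the added CRY1. An entry-side dye can hamper sliding, probably sterically. If it makes both substrates slip back, we could miss a real difference and call both reversible. The evidence is mixed even for ordinary nucleosomes, so with H2A.Z this remains a suspicion.

Next, then, comes a native-gel sliding assay of each kind, unlabelled, entry-labelled and exit-labelled, with linkers matched. Interference should show as less product with the entry label. If so, compare the variants using exit dyes and long entry linkers. For each, also record enzyme alone and with a non-hydrolysable analogue. Mere binding can yield half the rise and equally frequent resets, so compare only what exceeds those controls.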